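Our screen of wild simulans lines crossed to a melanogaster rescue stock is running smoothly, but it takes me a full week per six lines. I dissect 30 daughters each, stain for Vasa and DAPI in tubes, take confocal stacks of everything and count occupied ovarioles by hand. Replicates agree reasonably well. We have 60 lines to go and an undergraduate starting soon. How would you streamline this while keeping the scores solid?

I'd stop taking confocal stacks of everything. Ranking lines rarely needs that much detail, and imaging and counting are probably most of your week.

Before scaling up, check which anti-Vasa you use. The DSHB rat monoclonal sees only melanogaster Vasa, which hybrids may not express until about stage 4, so occupied germaria can look empty in every replicate. If that's yours, switch to a polyclonal that stains germaria of both parents, and set exposures on hybrid germaria, which can be dim. The error may vary by cross, so co-stain a few finished lines with both antibodies to see whether they need redoing.

Then test the shortcuts on data that pass this check. Resample 10, 15 and 20 daughters per line, and convert your counts to classes such as zero, 1 to 5, 6 to 15, and more than 15 occupied ovarioles per female. Use the cheapest version that preserves the ranking. I'd run it this way:

- Collect daughters from at least two independent vials per line and age them four to five days on yeast at a fixed temperature, since both age and temperature affect rescue.
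- Score each female at dissection as having zero, one or two developed ovaries, and note mature eggs. This takes seconds and may separate most lines by itself.
- Fix about 15 females per line and stain in mesh baskets in a 24-well plate, so that a dozen lines move through the washes together. Include the tiny ovaries, or you'll inflate rescue.
- Score Vasa and DAPI on a widefield scope at 10x or 20x, saving an overview image. Keep the confocal for ambiguous samples and figures.
- Repeat the extremes and borderline lines from fresh crosses with your full protocol.

Include one strong and one weak reference line in every batch to catch drift, and treat the female as the unit of analysis, since her ovarioles aren't independent. If rescue is rare, keep dissecting 30, because 15 will miss a line with 10% rescue about a fifth of the time. If lines differ mainly in germaria that never make egg chambers, keep cross-reactive Vasa staining as the primary score.

Start the undergraduate on crosses, collections and slide coding, then have them score your old images blind until they match you. Keep double-scoring about 10%. Staggering crosses weekly, 12 to 15 lines a week is a reasonable target once they're trained.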